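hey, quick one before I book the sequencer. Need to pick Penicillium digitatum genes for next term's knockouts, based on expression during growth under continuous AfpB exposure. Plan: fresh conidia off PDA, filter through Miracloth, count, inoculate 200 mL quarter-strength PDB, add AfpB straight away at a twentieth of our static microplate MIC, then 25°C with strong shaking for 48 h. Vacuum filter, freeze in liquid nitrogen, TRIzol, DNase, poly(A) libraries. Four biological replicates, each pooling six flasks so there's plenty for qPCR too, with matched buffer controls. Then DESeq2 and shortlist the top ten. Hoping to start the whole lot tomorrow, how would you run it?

Let's start with what has to be in the flasks at 48 hours: mycelium that has grown while responding to AfpB. The downstream steps look suitable for that. Fungal mRNA is polyadenylated, freezing preserves the expression state, and TRIzol works on well-ground mycelium. Pooling six flasks is also fine, since we count each pool as one replicate.

Could the protein be used up? AfpB is compact and disulfide-stabilized, so rapid breakdown isn't our main worry. Binding to accumulating biomass could lower the free concentration, but that is part of a broader question about what this dose really does.

A twentieth of the MIC sounds gentle, but that MIC belongs to a static microplate. There, conidia settle together and grow against a surface that may adsorb some of this cationic protein. In a strongly shaken flask, they are continually mixed with a large reservoir of it, under different aeration and perhaps at a different inoculum density. We are also dosing before germination, with no established mycelium to soak it up. The same nominal concentration could therefore inhibit far more strongly, although a negligible effect is possible too.

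If germination stalls, pooling won't rescue us. We would have either too little RNA or germlings to compare with mature, possibly nutrient-limited controls. The top ten genes could then reflect developmental stage, and we would spend next term knocking them out. With matched controls, we would be staking 48 flasks and nearly ten liters of medium on this dose.

I would make one change and use tomorrow for a dose pilot in the actual flasks, with the same volume, inoculum and shaking. We can try buffer alone and roughly a tenth, a twentieth, a sixtieth and a two-hundredth of the MIC, checking germination, morphology and biomass through 48 hours. Then we pick a dose that modestly reduces growth while leaving comparable mycelium, and book the sequencer. I can't say your dose will fail, but I'm fairly confident the risk justifies a few days.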